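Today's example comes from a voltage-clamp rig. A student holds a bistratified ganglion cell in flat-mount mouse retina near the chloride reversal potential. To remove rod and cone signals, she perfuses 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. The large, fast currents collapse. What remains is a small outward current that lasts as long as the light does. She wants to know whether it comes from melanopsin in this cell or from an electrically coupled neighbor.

The direction of that current would catch a retinal physiologist's eye. Melanopsin drives inward current, whereas an outward shift here suggests that light is withdrawing excitation. Unclamped, this cell would hyperpolarize throughout the step and might burst afterward.

Where could that excitation come from? OFF bipolar cells receive cone input through kainate receptors containing GluK1, and 40 μM DNQX may leave some working. She should therefore add the selective GluK1 antagonist ACET, at 1 μM, before entertaining either of her explanations.

On her next cell, she should record four conditions in order: control medium, L-AP4, all three original drugs, and those three plus ACET. Even apparent ON cells need this sequence, since L-AP4 can uncover OFF input. In each condition, she gives 15-second steps from about 11 to 13.5 log photons/cm²/s, subtracts baseline from the final five seconds, and examines offset separately. She repeats the steps in current clamp, following the lower voltage envelope to avoid spike distortion. Other retinas spend equally long in the three drugs alone, so that slow wash-in cannot pass for an ACET effect.

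How does she read the outcome? A hyperpolarization that barely changes with intensity and largely vanishes in ACET points to OFF leakage. Melanopsin gives a slow depolarization that needs roughly 12 log units, grows with brightness, lingers for many seconds and survives ACET. If she finds that, melanopsin staining and tracer coupling can help identify its source.

The evidence for leakage comes from voltage recordings in one cell type, the receptor location is inferred, and laboratories report mixed results. Check it on your own rig by recording voltage before and after ACET. A quiet multielectrode array cannot settle the matter, because population spiking can miss a small hyperpolarization.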